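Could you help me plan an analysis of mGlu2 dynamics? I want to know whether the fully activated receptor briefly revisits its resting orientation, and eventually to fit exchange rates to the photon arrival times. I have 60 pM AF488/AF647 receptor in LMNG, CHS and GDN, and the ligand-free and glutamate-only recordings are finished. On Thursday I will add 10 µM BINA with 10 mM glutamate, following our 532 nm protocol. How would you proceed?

Your photon streams combine light from passing receptors with steady emission from the solution. Under 488 nm excitation BINA increases the latter, hiding bursts and supplying stray photons that a kinetic fit may misassign. Change Thursday's dose to 1 µM. With your saturating glutamate, that preserves full reorientation and recognizable bursts.

The size of this background is undocumented, so first measure buffer with and without BINA, aiming well below your burst threshold. Verify matching active fractions at both doses on your 532 nm reorientation sensor. Only then fit rates, using each condition's own background.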